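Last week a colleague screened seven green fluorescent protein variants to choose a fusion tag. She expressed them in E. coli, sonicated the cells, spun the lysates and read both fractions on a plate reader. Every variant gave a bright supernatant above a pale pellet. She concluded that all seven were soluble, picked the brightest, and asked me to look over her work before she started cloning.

Her result should read "extractable by sonication, solubility undetermined." Fluorescent proteins can glow while aggregated, and sonication can move aggregates into the supernatant, probably as fragments too small to pellet. Her favorite could be the least soluble.

She should repeat the screen with mild detergent and no sonication, using replicate pellets matched for growth temperature, maturation time and freezing history. Each gets 4 mL of B-PER per gram, gentle mixing and 15 minutes of rocking at room temperature. After saving some total lysate, she should spin above 20,000 × g for 10 minutes and resuspend the pellet in B-PER to the supernatant's volume.

The ranking comes from S/(S + P), using linear supernatant and pellet fluorescence minus empty-vector background. S + P should match the total, and an mEGFP control must extract well. SDS-PAGE will reveal dark protein, and finalists still need size-exclusion chromatography and mammalian cell tests.

This advice rests on bench experience, and labs report mixed results. She can check it by lysing split cultures both ways.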